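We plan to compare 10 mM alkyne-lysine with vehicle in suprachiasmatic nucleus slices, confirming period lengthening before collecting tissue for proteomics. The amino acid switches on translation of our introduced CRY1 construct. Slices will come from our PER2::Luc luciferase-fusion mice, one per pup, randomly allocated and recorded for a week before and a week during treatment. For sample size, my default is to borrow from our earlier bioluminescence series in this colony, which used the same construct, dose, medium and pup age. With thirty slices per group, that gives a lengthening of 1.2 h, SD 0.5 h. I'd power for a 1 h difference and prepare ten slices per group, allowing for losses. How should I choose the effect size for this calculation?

The effect size should be the smallest lengthening that would justify collecting tissue, provided that the treatment can be expected to produce it. The proposed 1 h therefore depends on how precise the earlier estimate is and whether it transfers to this experiment.

A true lengthening near 1.2 h would give the earlier result, but so could a much smaller effect inflated by chance in a small pilot. With thirty slices per group and an SD of 0.5 h, however, the standard error of the difference is 0.5 × √(2/30), or 0.13 h. The 95% confidence interval is about 0.94 to 1.46 h, so substantial inflation by chance is unlikely, and 1 h lies near the cautious end.

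A precise estimate could still mislead if it came from a different preparation. The response to induced CRY1 should depend on the genetic background, the amount of protein made and the condition of the tissue. Here the colony, construct, dose, medium and pup age all match, and both series measure period by bioluminescence. Using one slice per pup avoids counting an animal twice, while the randomised vehicle group accounts for drift over two weeks in culture.

Alkyne-lysine might also affect period independently of CRY1. That would bear on the mechanism, but any such contribution is already included in the earlier estimate at the same dose, so it does not alter the number needed to compare treatment with vehicle.

The remaining question is whether ten slices leave enough margin. A 1 h difference with an SD of 0.5 h is a standardised effect of 2. For a two-sided, two-sample t test at the 5% level, ten slices per group give about 99% power, and seven give about 93%. Even if the SD were 0.6 h, near its upper confidence limit, eight usable slices per group would give about 87%. The design thus tolerates both modest losses and somewhat noisier recordings.

The earlier series is an appropriate basis for the calculation. Use a difference of 1 h and an SD of 0.5 h, and prepare ten slices per group as planned.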